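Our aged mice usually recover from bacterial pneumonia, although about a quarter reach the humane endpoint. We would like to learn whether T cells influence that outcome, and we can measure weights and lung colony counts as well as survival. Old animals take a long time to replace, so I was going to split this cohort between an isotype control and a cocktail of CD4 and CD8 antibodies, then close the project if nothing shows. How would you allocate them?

Randomize them among isotype, anti-CD4, anti-CD8, and the cocktail, waiting for more animals if the single-antibody arms would be underpowered. One subset left alone can do damage that removing both prevents, so the cocktail could look harmless when either antibody is harmful. Support comes from one viral model and results elsewhere conflict, so check by comparing all four arms. Use log-rank tests against isotype at 0.05/3, and follow weight regain and survivors' late colony counts under sustained depletion. Close the project only if confidence intervals for every depletion exclude worthwhile effects.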